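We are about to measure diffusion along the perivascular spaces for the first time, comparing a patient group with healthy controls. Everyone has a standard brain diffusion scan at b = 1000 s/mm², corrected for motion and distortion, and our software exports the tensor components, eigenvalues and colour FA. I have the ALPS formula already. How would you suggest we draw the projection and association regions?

Draw them on a colour FA map from which you have removed every voxel with λ2/λ3 (middle over smallest eigenvalue) above about 1.8. Try that empirical limit on pilot scans to see that known crossings disappear. Then, without knowing anyone's group, keep each region entirely within the remaining blue or green beside the ventricle bodies.

On an ordinary map, even perfectly coloured voxels with normal FA can contain left–right fibres that exaggerate ALPS, sometimes unequally between groups. Report independent, unmasked measurements as well, since the exclusion can cost some true perivascular signal.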